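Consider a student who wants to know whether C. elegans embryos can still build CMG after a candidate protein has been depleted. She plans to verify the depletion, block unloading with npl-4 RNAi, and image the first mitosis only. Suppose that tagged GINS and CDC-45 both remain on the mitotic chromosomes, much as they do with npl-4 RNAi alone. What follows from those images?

Start with how the signal arises.

1. CMG forms when CDC-45 and GINS join MCM-2-7 that has been loaded on DNA.
2. The complex is normally removed, but npl-4 RNAi blocks that unloading.
3. A mitotic signal therefore requires two things: the complex must have formed, and it must have stayed until the image was taken.
4. An absent signal does not reveal which requirement failed. A present signal shows that both were met.

The difficulty belongs to the absent signal. Depleting the activator SLD-2, for example, permits early GINS recruitment but can leave little on mitotic chromosomes. Interpreting such a loss takes a movie beginning at meiosis II.

Here both GINS and CDC-45 are retained, so the second half of step 4 applies, and earlier frames could not overturn it. Retention does not establish that activation was normal, since an activation defect need not remove mitotic CMG, but her question concerns only assembly. She should use the mitotic images as planned and conclude that CMG assembled under this depletion.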